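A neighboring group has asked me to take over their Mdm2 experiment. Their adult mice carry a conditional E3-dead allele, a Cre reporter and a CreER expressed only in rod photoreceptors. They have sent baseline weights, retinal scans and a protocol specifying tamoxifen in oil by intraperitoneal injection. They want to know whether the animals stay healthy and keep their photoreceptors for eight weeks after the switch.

First I need to establish which cells will switch, because that decides whether the injection could distort the result. When E3-dead MDM2 is induced throughout the body, p53 builds up in the intestine, and an abdominal dose of oily tamoxifen can cause serious injury there. Only mutants suffer, so matched controls give false reassurance. That is when I would move the same doses under the skin.

This driver acts in rods. The intestine will keep its working MDM2 and respond to the injection just as a control's intestine does. The cells with raised p53 are in the eye, far from the oil, so I see no reason to alter their protocol.

I will inject mutants and Cre-positive wild-type littermates intraperitoneally on the same schedule and monitor weights as usual. The reporter and retinal PCR will tell me how well induction worked. Then I will compare outer nuclear layer thickness with the genotypes masked. Thinning confined to the mutants can reasonably be attributed to the allele.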